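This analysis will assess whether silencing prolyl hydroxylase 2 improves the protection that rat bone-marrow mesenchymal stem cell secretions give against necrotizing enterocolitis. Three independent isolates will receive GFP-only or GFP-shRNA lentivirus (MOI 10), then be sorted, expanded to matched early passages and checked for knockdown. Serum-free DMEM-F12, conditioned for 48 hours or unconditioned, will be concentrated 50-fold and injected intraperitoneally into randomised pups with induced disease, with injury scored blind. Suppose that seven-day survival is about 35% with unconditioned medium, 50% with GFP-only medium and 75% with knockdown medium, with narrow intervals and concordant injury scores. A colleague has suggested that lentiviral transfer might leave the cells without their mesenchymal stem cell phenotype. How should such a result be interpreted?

I first ask what a loss of phenotype could explain. Both cell populations receive lentivirus at the same MOI, express GFP, and go through sorting and matched expansion. Any change caused by gene transfer itself is therefore shared, and cannot readily produce the gap between 50% and 75% survival. It could affect whether I call the product a mesenchymal stem cell secretion, but that would require a wholesale change in identity. These cells generally retain their markers and differentiation capacity after transduction at this modest MOI, so I think that unlikely. Routine staining for CD90, CD29 and CD45, with differentiation assays against untransduced cells, would document it.

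What the two populations do not share is the hairpin, so I also consider an off-target effect. It would have to improve the secretions enough, by chance, to add 25 percentage points of survival. A GFP-only vector cannot exclude that, but verified PHD2 loss is the likelier cause, given that this enzyme restrains pathways controlling angiogenic and survival factors. A second hairpin or a resistant PHD2 rescue would make the attribution firmer.

I would read the result as showing that PHD2 silencing improves the protection given by these cells' secretions in this rat model. Control secretions add about 15 percentage points of seven-day survival over unconditioned medium, and knockdown adds about 25 more, halving mortality from 50% to 25% relative to GFP-only medium. The narrow intervals and concordant injury scores support that reading, and the colleague's suggestion does not overturn it. The experiment leaves open which secreted factors are responsible, and whether the medium contains more of them or a better mixture.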